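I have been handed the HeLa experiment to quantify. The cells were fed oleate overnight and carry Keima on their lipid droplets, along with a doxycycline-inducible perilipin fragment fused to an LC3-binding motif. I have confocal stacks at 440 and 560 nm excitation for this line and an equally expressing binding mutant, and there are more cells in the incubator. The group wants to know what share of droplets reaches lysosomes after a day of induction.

A high ratio arises when a droplet enters a lysosome and that lysosome stays acidic. Our induction could promote entry while impairing acidity through lipid loading. Keima is about 99% in its acidic form at pH 4.5 but only half at 6.5, so a perfect acid standard would tell me little about detection in induced cells.

I therefore need new stacks from both lines, with spectrally separate LAMP1 and lipid labels to show which droplets are fully surrounded. LysoTracker would fade along with Keima's response.

I will segment on summed Keima channels, subtract background and threshold I560/I440 at the neutralized cells' 99th percentile. For each line, the lysosomal share is (p − b)/(s − b), where p, s and b are the positive fractions of all, surrounded and free droplets. If s barely exceeds b, I will count surrounded droplets directly. This correction needs validating here, and uniformly high s would make it unnecessary.

Exocytosed droplets escape either count. I will stain intact cells for surface LAMP1 and assay cellular and released triglyceride after six serum-free hours before calling anything cumulative delivery.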